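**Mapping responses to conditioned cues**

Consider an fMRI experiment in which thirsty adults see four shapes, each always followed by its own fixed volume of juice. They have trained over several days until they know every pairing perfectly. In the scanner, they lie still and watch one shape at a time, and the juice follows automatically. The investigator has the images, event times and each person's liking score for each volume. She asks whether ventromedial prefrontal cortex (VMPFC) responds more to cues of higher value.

When people learn by choosing between options, their confidence in having chosen correctly climbs with the chosen option's value. Either quantity could then explain a VMPFC response, and the design needs trial-by-trial confidence ratings to compete with value in the regression.

These participants choose nothing, and they know all four pairings equally well. There is no decision to feel sure about, and a large volume is no more certain than a small one. The ordinary parametric analysis is therefore appropriate.

Assign each shape the participant's liking score for its juice volume, and z-score these values within each run. Build a general linear model containing cue onsets modulated by value, separate juice-delivery events modulated by volume, and head-motion covariates. Convolve the task regressors with the haemodynamic response, and check that the timing allows cue and delivery effects to be distinguished. Average the cue-value coefficient within an independently defined VMPFC mask, then test it against zero across participants. A reliably positive coefficient indicates that the region's response scales with the value of the anticipated juice.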